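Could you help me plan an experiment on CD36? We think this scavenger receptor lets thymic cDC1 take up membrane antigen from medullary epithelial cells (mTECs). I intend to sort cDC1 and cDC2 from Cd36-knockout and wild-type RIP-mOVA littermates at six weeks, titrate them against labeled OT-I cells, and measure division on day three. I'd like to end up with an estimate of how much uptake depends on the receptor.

The usual approach treats OT-I division as a measure of uptake, which fails if the dendritic cells (DCs) make OVA too. In RIP-mOVA, ordinary RT-qPCR picks up Ova in multiple medullary antigen-presenting subsets, beyond the expected mature mTECs. It may be antisense RNA, which encodes no OVA, but real expression hasn't been ruled out. Homemade antigen could hide a requirement for CD36 or pass for a second uptake route. I would work in this order.

1. Sort cDC1, cDC2 and mature, MHC-II-high mTECs from both genotypes. Test your own animals, since we don't know that the broad signal appears with every colony or primer pair.

2. Run ordinary Ova RT-qPCR with no-reverse-transcriptase and nontransgenic controls. Measure an epithelial marker to judge whether stray mTECs explain any DC signal. The rest of the project depends on this step.

3. If the controls are clean and only mature mTECs are positive, skip strand testing and start the cocultures. DCs that present without detectable transcript acquired their OVA, though that alone won't tell you from which cells.

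4. If the DC signal exceeds carryover, try strand-specific RT-qPCR for sense and antisense RNA, including a no-primer reverse transcription control. Also combine in situ hybridization for sense Ova with DC and epithelial markers. These tests may or may not settle the matter. Sense Ova appears in sparse medullary cells, which fits mTECs, but that pattern alone doesn't clear the DCs.

5. Once the DCs are cleared, compare your titration curves, adding peptide-pulsed DCs to check that both genotypes can stimulate equally well.

If you can't exclude sense expression, don't calculate a CD36-dependent share of uptake. RIP-OVAhi passes the expression check, but its OVA is secreted. Because your hypothesis concerns membrane antigen, move in that case to a membrane-antigen model whose DCs pass the same survey.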